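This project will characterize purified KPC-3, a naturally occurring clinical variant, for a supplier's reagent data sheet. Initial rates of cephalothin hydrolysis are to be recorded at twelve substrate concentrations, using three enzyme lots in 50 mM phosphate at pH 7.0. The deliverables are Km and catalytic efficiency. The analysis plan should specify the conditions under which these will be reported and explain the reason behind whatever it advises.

The notable detail is concentrated phosphate paired with a close relative of KPC-2. At pH 7, phosphate competitively inhibits KPC-2, with an apparent Ki around 7 mM, and inflates its Km severalfold. Whether clinical variants respond likewise is not established, so KPC-3 will be tested directly.

The kinetic pattern in KPC-2 is known, but its cause is less certain. Phosphate might sit in the pocket that receives the substrate's carboxylate, and a general buffer or salt effect may also contribute. No calculated correction will be applied.

The starting mixture will be 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0. It is kept dilute because HEPES also raises the Km of KPC-2. Replicated saturation curves will span 10 to 100 mM of each buffer, with pH constant and ionic strength matched using NaCl. Trends in Km or kcat will indicate dependence on the mixture, and global fits of alternative inhibition models will test for competition.

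The sheet will lead with the dilute HEPES constants and their recipe, listing phosphate values as apparent.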